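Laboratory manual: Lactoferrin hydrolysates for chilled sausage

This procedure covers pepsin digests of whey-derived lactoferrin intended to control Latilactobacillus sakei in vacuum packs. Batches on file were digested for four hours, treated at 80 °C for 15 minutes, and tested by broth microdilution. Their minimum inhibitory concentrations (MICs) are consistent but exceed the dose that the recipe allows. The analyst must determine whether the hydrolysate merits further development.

1. Prepare fresh digest before rejecting it, because heating can raise the MIC roughly twentyfold. Although lactoferricin resists heat, activity may depend on other components.
2. Stop half without heat, gradually mixing in 1 M NaOH until pH 8.0 holds. This inactivates pepsin.
3. Heat the remainder as usual, then equalise pH and salt. Evidence for the loss is sparse, so measure it yourself.
4. Divide the heated MIC by the unheated MIC. Ratios reaching four across independent digests suggest real damage.
5. Judge the candidate unheated, then confirm it in sausage, including subsequent cooking.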